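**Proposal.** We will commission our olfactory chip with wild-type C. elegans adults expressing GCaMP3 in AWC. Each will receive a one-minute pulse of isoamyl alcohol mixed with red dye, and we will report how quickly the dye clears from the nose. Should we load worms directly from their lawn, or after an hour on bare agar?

**Review.** These routes give the animals different pasts, and physiological states can persist into a standardised test. One Bordetella respiratory mutant, for unknown reasons, grows or fails in the same broth according to which agar it came from.

Here, worms straight from food may show essentially no AWC calcium rise when the odor ends. Laboratories differ on this, so anyone measuring that rise should compare fed and starved animals.

Your reported quantity, however, is dye clearance, which depends on flow and geometry. A worm with a silent neuron occupies the trap just as well. Load directly from the lawn, position the nose as usual, and time the fall in red fluorescence after each switch.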